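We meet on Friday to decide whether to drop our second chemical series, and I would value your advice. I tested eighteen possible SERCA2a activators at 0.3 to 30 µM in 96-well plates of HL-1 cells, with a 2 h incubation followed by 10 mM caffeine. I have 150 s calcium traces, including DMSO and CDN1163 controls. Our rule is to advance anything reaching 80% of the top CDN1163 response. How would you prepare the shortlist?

Replace the 80% rule with amplitude relative to DMSO, and check half-decay in every well before dropping anything. After two hours, high-dose CDN1163 can make the signal fall over ten times more slowly, possibly by hindering Na⁺/Ca²⁺ exchange. SERCA activation does not require that effect. It inflates area and may lift the peak by an unknown amount, so your rule could reject your cleanest chemistry.

From the raw traces, take ΔF as peak minus baseline, divide by the plate's mean DMSO ΔF and multiply by 100. Next, find how long each peak takes to lose half its ΔF, entering a lower bound when the recording ends too soon.

Plot both against concentration. CDN1163's rising amplitude confirms a responsive plate, and its decay shows how large the slowing is in your hands. Provisionally flag doses beyond double the DMSO half-decay, tuning this unvalidated threshold to your replicates.

Shortlist on maximal unflagged amplitude, adding EC₅₀ where curves plateau and listing bell-shaped responses separately. Then confirm the leaders with an NADH-coupled ATPase assay on cardiac microsomes.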